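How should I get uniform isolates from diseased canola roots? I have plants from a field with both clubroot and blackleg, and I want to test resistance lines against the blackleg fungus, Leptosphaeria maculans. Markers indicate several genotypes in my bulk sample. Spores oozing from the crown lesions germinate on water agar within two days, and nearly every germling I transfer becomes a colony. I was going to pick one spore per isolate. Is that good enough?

Mixed marker calls arise when several genotypes colonize a plant and their spores are collected together. Separating them means starting from a unit that holds essentially one genotype and can still establish a culture.

That is difficult for the clubroot organism, which grows only in living roots and seldom infects from a lone spore. There you would use all the resting spores from one intact, washed host cell. They establish far more reliably and usually yield a nearly pure isolate, which you then verify by sequencing.

Your target, however, is the blackleg fungus, and you say nearly every germling grows on agar. You have no establishment problem to solve, so go ahead with single spores.

Spread a dilute suspension on water agar and find well-separated germlings under the microscope. Transfer each to its own plate before neighboring hyphae meet, and subculture a hyphal tip if you are unsure. Rerun your markers to confirm one allele per locus. Keep several isolates from different lesions, since any one will show only part of the field's variation.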